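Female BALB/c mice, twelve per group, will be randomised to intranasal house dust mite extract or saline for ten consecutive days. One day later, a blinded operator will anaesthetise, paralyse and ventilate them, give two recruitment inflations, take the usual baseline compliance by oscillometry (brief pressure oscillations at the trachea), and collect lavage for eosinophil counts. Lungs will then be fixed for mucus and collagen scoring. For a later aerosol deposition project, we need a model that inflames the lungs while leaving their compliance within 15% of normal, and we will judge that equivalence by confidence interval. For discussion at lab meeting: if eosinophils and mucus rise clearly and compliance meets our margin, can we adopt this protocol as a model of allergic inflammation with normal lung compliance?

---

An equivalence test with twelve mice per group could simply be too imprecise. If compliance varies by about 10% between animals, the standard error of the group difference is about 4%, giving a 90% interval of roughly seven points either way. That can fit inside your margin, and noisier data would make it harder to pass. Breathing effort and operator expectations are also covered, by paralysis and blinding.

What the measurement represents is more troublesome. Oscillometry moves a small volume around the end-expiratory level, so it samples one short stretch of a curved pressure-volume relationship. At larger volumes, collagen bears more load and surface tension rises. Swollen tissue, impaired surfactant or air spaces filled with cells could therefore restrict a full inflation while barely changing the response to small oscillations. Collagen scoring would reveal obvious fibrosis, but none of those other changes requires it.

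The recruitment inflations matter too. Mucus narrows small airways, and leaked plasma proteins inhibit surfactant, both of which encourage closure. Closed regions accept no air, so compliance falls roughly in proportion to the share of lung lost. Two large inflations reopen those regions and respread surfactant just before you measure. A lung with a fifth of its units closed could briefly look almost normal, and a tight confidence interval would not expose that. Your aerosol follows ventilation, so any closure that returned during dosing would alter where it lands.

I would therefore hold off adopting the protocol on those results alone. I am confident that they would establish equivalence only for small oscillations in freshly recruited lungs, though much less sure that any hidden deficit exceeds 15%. Would simply inflating further close the gap? A loop starting at end-expiratory pressure records only the air added, and mucus may leave different amounts already trapped in your two groups. Their curves would then lack a shared zero.

I could not tell from your design whether that would conceal much. It has been found experimentally in this model that partial loops usually read close to normal even when they reach high pressure, whereas full-range curves from degassed lungs show compliance down by around a third. The common starting volume is the probable explanation, but it is unproven.

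So do not describe the model as having normal compliance unless it passes on that full-range measurement. Add it as a terminal step before lavage, under deep anaesthesia: give pure oxygen for five minutes, seal the airway for five, ramp to 40 cmH₂O and fit the linear part of deflation. Make sure the system is airtight. I think your 15% limit will probably be breached, though that forecast rests on limited evidence.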